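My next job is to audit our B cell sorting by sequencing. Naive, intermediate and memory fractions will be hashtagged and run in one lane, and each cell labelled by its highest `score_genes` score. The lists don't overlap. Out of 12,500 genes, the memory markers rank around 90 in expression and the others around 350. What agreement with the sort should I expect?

Run-to-run variation can't separate the fractions, since they share a lane. But I'd be ranking lists that are unequal in something besides cell identity, and when that something adds to a score, it masquerades as the real signal. I remember that habit does this in learning tasks: after rewards switch, sticking with the old choice gets counted as exploring.

Here it's abundance. All these markers draw controls from one very wide top bin, leaving memory with a positive offset and the others with negative ones. I should expect memory calls in excess, perhaps dominating every fraction despite the distinct lists, and I could end up blaming a good sort.

Adjusted Neighborhood Scoring should be my default. I'll pool the three fractions, order genes by mean log-normalized expression, and remove markers in the top 50. Each marker gets the 100 consecutive genes outside its list that best match its mean. I'll average marker minus controls, label by the highest score, and compare those labels with the hashtags.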